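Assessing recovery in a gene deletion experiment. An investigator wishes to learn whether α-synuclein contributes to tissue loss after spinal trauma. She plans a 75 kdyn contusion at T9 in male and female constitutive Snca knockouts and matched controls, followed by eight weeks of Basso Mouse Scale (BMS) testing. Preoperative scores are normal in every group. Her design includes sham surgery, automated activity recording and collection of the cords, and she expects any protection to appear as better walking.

Untreated scores can reverse the apparent answer. Knockouts may finish about two BMS points below controls even with more surviving axons. Injury probably increases the dependence of stepping on descending dopamine, exposing a previously compensated weakness. Shams cannot reveal a deficit that requires injury, and overall activity may stay normal.

The essential addition is to score both genotypes before and after a direct dopamine receptor agonist, which bypasses transmitter release.

1. Obtain drug-free scores before surgery, on days 1 and 3, and weekly from day 7. Only these belong in the recovery curve.
2. After scoring on days 7 and 14, give both genotypes the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. Pilot 0.1 to 2 mg/kg if the model differs. Preferably randomize some animals to vehicle, to control for retesting and lasting drug effects.
3. Have the same blinded observers rescore after 15 minutes, noting whether each mouse reaches plantar stepping (BMS of at least 4).
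4. Measure movement time for 10 minutes with and without drug to detect general stimulation.
5. Calculate post-injection minus pre-injection BMS for each mouse and compare genotypes. With vehicle groups, test the genotype-by-treatment interaction.

A short-lived improvement restricted to knockouts, with unchanged activity, suggests that stepping circuits are present but insufficiently driven. Similar improvement in both genotypes suggests nonspecific facilitation. An absent response cannot distinguish structural damage from inadequate dosing or another transmitter deficit.

Protection itself is judged histologically. Count axons and neurons to about 600 µm from the epicentre, because white matter area can miss differences. Analyse by sex, as neuron sparing may be confined to males.

Support for the challenge remains limited, and rescue demonstrates reversibility without proving dopamine deficiency. Controls that already step may have less room to improve, which can be checked by adding controls with similarly low scores. The problem may not extend to milder injuries or partial knockdown, and therapeutic value must be tested by temporary suppression after injury.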